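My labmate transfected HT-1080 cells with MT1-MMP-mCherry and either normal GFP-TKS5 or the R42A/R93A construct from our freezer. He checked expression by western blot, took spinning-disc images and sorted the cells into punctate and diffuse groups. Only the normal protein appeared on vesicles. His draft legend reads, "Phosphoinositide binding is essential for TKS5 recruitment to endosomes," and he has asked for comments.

Repeat this with R42A and R93A separately, checking each for lipid binding and MT1-MMP co-immunoprecipitation. The freezer construct disables both activities, so it cannot support the legend. Expect R42A to lack detectable phosphoinositide binding yet keep the association and most vesicle signal. Expect R93A to bind lipids fairly well yet lose the association and go diffuse. Measure intensity within segmented endosomes at matched expression, since sorting cells misses small reductions and extra MT1-MMP can drive recruitment. Meanwhile, the legend should read, "Recruitment requires an intact PX domain; the lipid contribution is unresolved."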